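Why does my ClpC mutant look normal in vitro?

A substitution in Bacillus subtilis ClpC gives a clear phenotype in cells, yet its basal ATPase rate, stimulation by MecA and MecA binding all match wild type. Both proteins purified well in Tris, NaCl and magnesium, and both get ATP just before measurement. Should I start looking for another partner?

Repurify first. Making an AAA-ATPase without nucleotide can hide a defect or create an apparent one, even when yields are good, and last-minute ATP may not reverse this.

Split both the mutant and wild-type cells before lysis. Keep 1 mM ADP in every buffer for one set and omit it for the other. Repeat your measurements at equal final ADP, comparing mutant with wild type within each set, and report both comparisons.

The evidence is limited to one enzyme, but this will show whether your mutant's normal behaviour depends on its preparation.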